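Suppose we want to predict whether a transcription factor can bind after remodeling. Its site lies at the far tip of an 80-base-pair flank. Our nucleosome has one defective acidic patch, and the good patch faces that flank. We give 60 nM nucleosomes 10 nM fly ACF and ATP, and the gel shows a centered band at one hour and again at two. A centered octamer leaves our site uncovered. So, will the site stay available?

Probably not, because ACF keeps moving this octamer toward its good patch. With so little enzyme, the centered intermediate looks settled, yet the onward trip over your site can take overnight to days.

Before predicting binding, sample through 4, 17, 48 and 90 hours. That timing is only a rough guide, so run 150 nM ACF alongside to see the likely destination sooner. Trust the position when late samples several-fold apart match each other and that reaction. Then map it by cross-linking, because the gel cannot tell you which end is covered.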